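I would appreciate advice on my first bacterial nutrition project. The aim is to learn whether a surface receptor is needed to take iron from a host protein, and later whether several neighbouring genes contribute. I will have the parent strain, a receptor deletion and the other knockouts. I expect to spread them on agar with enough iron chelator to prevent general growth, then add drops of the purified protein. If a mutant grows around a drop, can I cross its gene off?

Not until you have found plates on which the receptor deletion fails and the parent thrives. An empty background shows that the agar is short of usable iron, but the drop might still feed cells by another route.

This happens in Moraxella catarrhalis O35E on brain heart infusion agar. With 20 µg/ml of the chelator Desferal there is no lawn, but cells lacking the receptor TbpA grow normally on human transferrin. At 30–50 µg/ml they fail and the parent is unaffected. Your system will need its own numbers, and if it has a similar gap you could cross off the true receptor.

First, pour a chelator series that extends well beyond the level that clears the lawn. With Desferal, start with 10, 20, 30, 40 and 50 µg/ml.

Second, spread the parent and receptor deletion separately. The O35E inoculum, 100 µl of log-phase culture at OD600 0.05, is a reasonable opening choice. Omit iron starvation, which lowers wild-type growth in that strain.

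Third, spot 5 µl of iron-loaded protein at 50 mg/ml, cleaned up by size-exclusion chromatography, next to a buffer control. Incubate as your organism requires, which for O35E means overnight at 37°C with 5% CO2.

Fourth, keep the levels at which only the parent grows, and only on protein. Add chelator if the deletion or background grows, and reduce it if the parent fails. If no level works, try less protein or a different preparation, and leave receptor dependence unclaimed.

Finally, test the neighbouring genes at the bottom and top of the accepted range. O35E lacking the transporter CopB grows weakly at 30 µg/ml and not at all at 40–50, so harsh plates can exaggerate a gene's importance. Include a second iron protein that your organism uses, since a defect on both suggests a shared function.

Cross off only those genes whose knockouts match the parent at both ends.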